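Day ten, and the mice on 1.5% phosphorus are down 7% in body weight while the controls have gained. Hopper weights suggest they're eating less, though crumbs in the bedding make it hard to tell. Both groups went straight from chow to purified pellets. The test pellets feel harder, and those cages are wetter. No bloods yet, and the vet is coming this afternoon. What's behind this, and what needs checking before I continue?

My best bet is that they're eating less because the pellets are hard or unpalatable, but the wet cages mean you need to exclude kidney injury before continuing. At 1.5%, phosphorus can cause nephrocalcinosis and polyuria, especially in females or with low calcium or magnesium. Extra sodium or potassium from the phosphate salts could also increase drinking. The abrupt switch alone is unlikely, since controls gained.

Check now for leaking bottles, and compare the formulations for those four minerals. Ask the vet to assess hydration and incisors and measure urea, creatinine, phosphate, calcium, electrolytes and urine specific gravity in both groups. Dihydrogen phosphate salts also add acid, which may or may not be affecting appetite, so check blood bicarbonate and urine pH if your diet uses them. Raised urea with concentrated urine suggests dehydration, whereas with dilute urine it points to the kidneys. Normal bloods don't exclude early damage, so get kidney histology with von Kossa staining on any mouse euthanised.

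Meanwhile, offer the same diets as fresh mash to both groups, weigh daily, and measure water and food intake over paper liners, subtracting crumbs. Regaining weight within two or three days implicates texture. With renal abnormalities, dehydration, hunching or continued loss, stop the test diet and follow your approved endpoints.

Next time, allow a week on purified control diet, step phosphorus up gradually, and request matched hardness, sodium and potassium, with monobasic and dibasic salts blended to match pH. If problems recur, use 1.0 to 1.2%, with pair-fed controls if intake still differs.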